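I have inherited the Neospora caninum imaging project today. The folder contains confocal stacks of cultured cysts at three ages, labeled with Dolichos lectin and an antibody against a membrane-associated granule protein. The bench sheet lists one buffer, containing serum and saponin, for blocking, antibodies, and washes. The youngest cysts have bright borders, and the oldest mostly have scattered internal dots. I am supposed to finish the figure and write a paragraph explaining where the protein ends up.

I notice that these cysts sat in detergent for hours. Using one buffer only makes the ages comparable if they respond to it equally. In Toxoplasma they do not, because even 0.01% saponin throughout staining can strip GRA5 from mature cysts. I don't know whether Neospora behaves that way, so I will pilot my youngest and oldest cultures.

After 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, my key coverslip will get 0.01% saponin for just 10 minutes. Nothing it touches afterward will contain detergent.

That may leave young walls unstained by lectin. I therefore need two companions per age, one in 0.01% saponin and one in 0.2% Triton X-100, from a 30-minute room-temperature block onward. I will pick cysts by transmitted light, verify them with a bradyzoite marker, and calculate the fraction with a stained border in each condition.

If old borders survive only the short treatment, I will suspect extraction. I still won't call a dark interior empty, since my antibody may never have reached it.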